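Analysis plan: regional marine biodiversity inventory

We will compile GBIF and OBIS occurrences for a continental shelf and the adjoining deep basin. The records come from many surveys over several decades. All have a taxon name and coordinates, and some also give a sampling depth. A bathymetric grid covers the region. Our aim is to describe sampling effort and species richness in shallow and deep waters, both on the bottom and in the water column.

Rationale. Depth screening will produce two separately reported results. A broad contour test is likely to reject well under 1% of depth-bearing records. Discarding everything deeper than its grid cell could cost about half, chiefly from the shelf, and leave a remainder that is only around 5% benthic. A single combined figure would hide which rule caused the loss. We will not forecast it from an assumed benthic share and symmetric errors, which can understate it more than twofold.

Zoning. We will separate shallow from deep water at 500 m. Records located in the shallow zone that claim a greater depth will be excluded and counted. This test cannot find mistakes within a zone. Records with no depth will be zoned by location, flagged, and included in coverage and richness estimates.

Habitat assignment. Taking depths as positive downward, we will compute d as sampling depth minus seafloor depth. Stated depth accuracy will determine a tolerance, t. The classes will be planktonic (d < −t), benthic (|d| ≤ t), and below the seafloor (d > t). The last class will be withheld from habitat comparisons but preserved, because a minor error can put a valid bottom sample there. Coastal records with no grid cell will have their own count.

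Pilot. These proportions have not held consistently across research groups. The analyst must therefore process a random subset before we commit to a usable sample size.

Diagnostics. We will map withheld records and break them down by provider, station, decade, and zone. Slight excesses will point toward grid resolution, and large or uniform ones toward metadata. We will publish counts across a range of t, since the benefit of widening it is unknown. Finally, we will trace known seabed taxa through the classes, because position does not establish ecology and screening may inflate benthic data gaps.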